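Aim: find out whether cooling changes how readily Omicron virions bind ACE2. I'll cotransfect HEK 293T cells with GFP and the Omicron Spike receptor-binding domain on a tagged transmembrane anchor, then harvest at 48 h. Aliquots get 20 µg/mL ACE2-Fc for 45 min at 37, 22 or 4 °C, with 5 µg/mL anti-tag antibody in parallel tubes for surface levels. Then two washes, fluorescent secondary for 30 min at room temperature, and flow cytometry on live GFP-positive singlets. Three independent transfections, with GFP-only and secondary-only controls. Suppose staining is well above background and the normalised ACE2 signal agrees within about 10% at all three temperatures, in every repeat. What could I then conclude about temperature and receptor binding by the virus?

The obvious reading is that cooling leaves viral receptor binding unchanged. However, on virions the receptor-binding domains sit in Spike trimers, switching between a hidden "down" state and an accessible "up" state. Temperature can shift that balance, and an isolated, permanently exposed domain cannot report it. Also, 20 µg/mL ACE2-Fc (roughly 100 nM, and bivalent) is probably near saturation, which would mask affinity changes.

Only the narrow conclusion holds: the isolated domain binds similar amounts of ACE2-Fc at this dose after incubation at each temperature. Whether cooling affects virions remains open. To find out, titrate ACE2 against full-length Spike, ideally on noninfectious particles, holding temperature constant through washing and staining.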